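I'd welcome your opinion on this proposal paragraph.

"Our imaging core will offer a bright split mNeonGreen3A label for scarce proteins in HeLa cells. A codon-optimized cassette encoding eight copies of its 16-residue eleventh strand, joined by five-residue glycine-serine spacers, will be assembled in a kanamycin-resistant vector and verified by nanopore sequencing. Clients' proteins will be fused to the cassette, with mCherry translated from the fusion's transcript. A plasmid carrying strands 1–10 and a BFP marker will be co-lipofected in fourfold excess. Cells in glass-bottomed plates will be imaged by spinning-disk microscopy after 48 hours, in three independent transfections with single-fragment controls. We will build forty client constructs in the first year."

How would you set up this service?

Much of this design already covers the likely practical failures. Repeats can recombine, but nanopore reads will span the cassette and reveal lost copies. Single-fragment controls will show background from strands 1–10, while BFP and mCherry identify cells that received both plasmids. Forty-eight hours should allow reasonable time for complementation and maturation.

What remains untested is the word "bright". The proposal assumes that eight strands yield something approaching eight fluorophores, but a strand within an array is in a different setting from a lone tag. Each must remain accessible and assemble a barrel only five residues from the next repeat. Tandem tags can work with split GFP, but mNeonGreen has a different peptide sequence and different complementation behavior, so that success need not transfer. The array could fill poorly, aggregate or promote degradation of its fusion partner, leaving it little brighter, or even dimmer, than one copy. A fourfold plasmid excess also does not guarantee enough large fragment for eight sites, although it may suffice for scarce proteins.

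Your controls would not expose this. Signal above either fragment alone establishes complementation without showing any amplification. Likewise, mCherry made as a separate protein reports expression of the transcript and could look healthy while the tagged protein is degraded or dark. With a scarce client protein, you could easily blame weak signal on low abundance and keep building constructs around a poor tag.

Is there anything about the strand that would make it repeat badly? It has a hydrophobic face meant to be buried in the barrel, and eight tethered copies might bury those faces against each other. That is as far as principle goes. It has been found experimentally for this particular tag, though the evidence is thin, that native repeats add very little brightness, even with spacers and excess partner. Self-association involving the two terminal methionines is the suspected cause, and the Asp-Met-Met tail is dispensable. Testing only the present cassette would therefore probably just confirm a dim label.

I would first trim that tail from every repeat, keeping the spacers, and make variants ending in one or two aspartates so that neighbors may repel each other. Compare them as eight-copy H2B fusions against the native array, one strand and full-length mNeonGreen, measuring green signal per unit mCherry at similar BFP. Build the forty constructs with the brightest array that does not aggregate.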